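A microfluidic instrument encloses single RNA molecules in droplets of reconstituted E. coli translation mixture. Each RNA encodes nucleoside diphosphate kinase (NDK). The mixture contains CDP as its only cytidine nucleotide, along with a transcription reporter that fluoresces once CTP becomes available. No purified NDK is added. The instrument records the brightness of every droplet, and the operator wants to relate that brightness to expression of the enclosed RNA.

Make the droplets without trigger factor, give the other tagged proteins two stringent affinity purifications, and wash the ribosomes with salt and detergent. The reason is that total NDK equals translated NDK plus the sum of each component's concentration times its contaminating fraction. A 0.1% impurity at 1 µM contributes 1 nM, even in droplets without RNA. Cleaning shrinks most terms, but trigger factor's can stay large. Because this chaperone is dispensable, omission sets its term to zero. Cleaning can also reduce translation, so recheck that occupied droplets remain detectable.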